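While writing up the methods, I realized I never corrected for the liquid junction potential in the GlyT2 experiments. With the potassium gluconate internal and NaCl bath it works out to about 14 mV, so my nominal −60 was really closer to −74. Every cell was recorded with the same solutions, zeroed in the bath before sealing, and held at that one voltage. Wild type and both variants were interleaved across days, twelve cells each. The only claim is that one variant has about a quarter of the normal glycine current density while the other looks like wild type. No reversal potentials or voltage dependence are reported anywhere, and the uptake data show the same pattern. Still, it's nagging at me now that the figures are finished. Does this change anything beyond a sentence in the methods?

No, a sentence in the methods covers it. The offset was the same for every cell, so all three constructs were compared at the same voltage, and the current densities, ratios and statistics stand. The uptake data independently support your conclusion, and nothing needs repeating.

You could write: "Cells were held at a nominal −60 mV. Voltages were not corrected for a calculated liquid junction potential of 14 mV, giving an estimated membrane potential of −74 mV." With that stated, the finished figures can keep their −60 mV labels.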